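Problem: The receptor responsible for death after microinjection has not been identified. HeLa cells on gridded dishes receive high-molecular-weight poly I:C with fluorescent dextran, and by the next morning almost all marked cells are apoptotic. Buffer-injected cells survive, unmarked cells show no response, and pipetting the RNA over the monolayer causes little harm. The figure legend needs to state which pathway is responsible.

A legend reading "cytosolic sensing alone causes apoptosis" would omit the endosomal signal needed for fast, complete killing in HeLa. Quiet unmarked cells make leakage unlikely, but cannot report on endosomes within the marked ones.

Likely cause: Two pathways are cooperating. TLR3-type signalling through TRIF is normally survivable because cFLIP inhibits caspase 8. Once PKR shuts down protein synthesis, cFLIP is no longer replaced. RNA pipetted over the cells leaves this brake intact, so that control understates the endosomal contribution.

Remedy: Work through these checks.

1. Replace the morning count with single-cell tracking over 3 to 24 hours, since late scoring can mask partial rescue. Inject wild-type cells beside PKR, TRIF, PKR/TRIF and MAVS knockouts. Expect MAVS to be dispensable, TRIF deletion to help partly, and the double deletion to protect completely.

2. Neutralise endosomes before injecting. Treat one set of dishes with 20 µM chloroquine and another with 20 mM ammonium chloride for six hours. Verify with G3BP1 and TIAR staining that protected cells still make stress granules, or the rescue could reflect lost PKR activation.

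3. Establish each input separately. Use 5 µg/ml poly I:C in the medium, which should move IRF-3 into nuclei without granules. Use 10 nM coumermycin on PKR knockouts carrying gyrase B–PKR, which should kill roughly half. Include a kinase-dead fusion and increase the dose to confirm the ceiling.

4. Apply both inputs at once, which is the decisive check. Suspect synergy if the surviving fraction falls below the two separate fractions multiplied together. The excess killing should require TRIF.

5. Blot long and short cFLIP and cleaved caspase 8. Confirm that cycloheximide or cFLIP knockdown sensitises cells to external RNA, and that overexpressed cFLIP partly offsets dual stimulation.

Reporting: Until then, write "cytoplasmic delivery induced apoptosis". Naming TLR3 requires deleting it, as the drugs have other effects. The path from injection site to endosome remains unresolved.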